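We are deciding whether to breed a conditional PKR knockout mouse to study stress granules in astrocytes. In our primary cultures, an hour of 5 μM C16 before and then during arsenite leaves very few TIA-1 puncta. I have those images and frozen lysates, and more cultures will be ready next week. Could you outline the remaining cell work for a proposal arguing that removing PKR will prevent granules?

Hold off on breeding. Your C16 regimen can suppress arsenite granules with eIF2α phosphorylation intact, even though arsenite mainly uses HRI. Like actinomycin D, it drives HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble. A knockout might do none of this.

1. Start with HuR localization. Stain vehicle and C16 cultures, both resting and stressed. Divide mean nuclear by mean cytoplasmic intensity in each astrocyte. Values below vehicle reveal relocation.

2. Replace TIA-1 as your granule marker, since its background shifts. Use endogenous YB-1, as overexpressing it inhibits assembly. Score total granule area × (mean granule intensity − surrounding cytoplasmic intensity).

3. Run several doses and pretreatment lengths, plotting that score against the HuR ratio. Look for PKR inhibition with HuR unmoved, and knock PKR down separately. This matters most for your decision, because normal granules after efficient knockdown would undercut the proposal.

4. Blot your lysates for phospho-eIF2α. An undiminished band puts the block downstream of that signal or parallel to it.

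5. Induce granules another way, using 2.5 μg/ml puromycin with 10 μM VER-155008. Remove C16 while keeping both stressors present, and watch for granules and nuclear HuR to return together over roughly an hour.

6. Ask whether suppression needs a nucleus. Give 1 μM cytochalasin D for an hour, spin inverted coverslips at 8,000 × g for 25 minutes at 34°C, wash, and rest them for an hour. Then apply drug and stress. Suppression confined to intact cells, sparing enucleated neighbors, indicates nuclear dependence. That has been established only for actinomycin D.

These expectations come from one rat kidney line and leave lower C16 doses unresolved. Describe HuR as an indicator, since causation is unproven and C16 might also change phosphorylation of RNA-binding proteins.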